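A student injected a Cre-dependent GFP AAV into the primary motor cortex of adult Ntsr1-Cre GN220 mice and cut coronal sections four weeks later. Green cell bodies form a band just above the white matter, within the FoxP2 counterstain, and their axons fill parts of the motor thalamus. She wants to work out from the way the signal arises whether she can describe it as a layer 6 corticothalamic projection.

Report it as a layer 6 corticothalamic projection. GFP appears where virus meets Cre, so the axons belong to whichever cells express Cre at the injection site. That matters in medial prefrontal cortex, where results differ between labs and need local checking: Ntsr1-Cre can label either accumbens-projecting layer 5a cells or mainly layer 6. This injection, however, is in primary motor cortex, where the line's layer 6 identity is established. The routine check, cell position against the counterstain, agrees. Go ahead and measure the thalamic axons as usual.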